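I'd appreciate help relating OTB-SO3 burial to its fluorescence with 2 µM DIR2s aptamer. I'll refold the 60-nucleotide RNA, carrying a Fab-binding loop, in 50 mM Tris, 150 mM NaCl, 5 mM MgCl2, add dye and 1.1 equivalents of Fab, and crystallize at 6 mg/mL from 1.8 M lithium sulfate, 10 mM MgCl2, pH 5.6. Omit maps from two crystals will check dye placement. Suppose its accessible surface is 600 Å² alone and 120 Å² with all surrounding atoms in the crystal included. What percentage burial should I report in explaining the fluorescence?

We can calculate (600 − 120)/600 = 80%, but we need to ask whose atoms cover the dye. Burial calculations grew up around proteins, where a deeply enclosed ligand is usually untouched by lattice neighbours. A flat dye on a small RNA may sit near an exposed surface, and exposed bases and dyes are favoured places for another RNA to stack.

We are also moving from 2 µM to roughly 100 µM or more, then into a lattice, with 1.8 M lithium sulfate screening repulsion between RNAs. Contacts formed there may well be absent in the cuvette. If a neighbour covered just 60–120 Å², burial by the aptamer itself would be 60–70%. Those figures are illustrative, but such contact sizes are ordinary. Two omit maps cannot exclude this, since both crystals probably share the same packing.

So we should report 80% only as burial in the crystal, and as an upper bound for a monomer in that conformation. To explain fluorescence, we recalculate the accessible area with only the dye and its own RNA, excluding other copies, symmetry mates, Fab and solvent, and report 100 × (1 − area/600). It will be lower if neighbours cover the dye, and the present numbers cannot say by how much. We would count a second RNA only with evidence of dimerisation under the fluorescence conditions.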